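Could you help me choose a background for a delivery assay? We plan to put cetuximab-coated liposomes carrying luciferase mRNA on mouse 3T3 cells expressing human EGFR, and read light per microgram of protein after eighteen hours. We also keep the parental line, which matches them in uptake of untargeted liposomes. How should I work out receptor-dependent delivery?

Most people would worry about unequal cell numbers between wells, but your normalization to protein covers that.

The subtler question is whether a parental line can count as empty when it retains receptors of its own. Resident machinery can generate a real signal that gets written off as background, provided the targeting antibody recognizes it. That probably happens in hamster J cells, where free cetuximab suppresses a small parental signal, so subtracting that signal removes some receptor-dependent delivery.

Your host, however, is mouse, and cetuximab does not bind mouse EGFR. Your lines also match in nonspecific uptake, so the parental cells are a sound background.

Plate the two lines side by side and give each vehicle or the same liposome dose. Subtract each line's vehicle blank from its normalized reading, then subtract parental from engineered, and report the difference as EGFR-dependent delivery.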